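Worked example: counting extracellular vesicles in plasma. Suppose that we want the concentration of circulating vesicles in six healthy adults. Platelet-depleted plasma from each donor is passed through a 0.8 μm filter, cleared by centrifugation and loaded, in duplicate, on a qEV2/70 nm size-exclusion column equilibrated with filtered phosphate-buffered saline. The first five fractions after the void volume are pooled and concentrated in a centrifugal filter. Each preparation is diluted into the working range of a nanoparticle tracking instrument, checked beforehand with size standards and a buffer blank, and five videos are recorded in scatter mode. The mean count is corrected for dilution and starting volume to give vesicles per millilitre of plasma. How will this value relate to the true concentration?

Your calculation treats every tracked particle as a vesicle, so consider what plasma contains that the size standards and buffer blank do not. Those controls establish sizing and a clean background, but scatter tracking cannot tell a vesicle from a fat droplet of similar size.

Soluble protein is a minor worry, because it mostly elutes later and individual molecules are too small to track. Lipoproteins are much harder to dismiss. The column removes most HDL and much of the LDL, but large VLDL, chylomicrons and their remnants overlap vesicles in size, pass the filter and elute in the same fractions. Their higher refractive index also makes them easier to see than equally sized vesicles. Roughly, plasma holds 10^13 to 10^14 triglyceride-rich particles per millilitre, against uncertain vesicle estimates often around 10^9 to 10^10. If just one in a thousand were collected and visible, it would contribute 10^10 to 10^11 counts. Fasting reduces this burden without removing it.

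Errors also run the other way. Vesicles are lost on the column and concentrator, and the instrument misses many below roughly 70 nm. These could lower the vesicle count severalfold, but there is no reason for them to balance the contamination. Losses depend on handling and vesicle size, whereas contamination depends on each donor's lipids and last meal. Duplicate columns will reproduce both errors faithfully.

Your value will most likely overestimate the true vesicle concentration, plausibly by tenfold or more, with lipoproteins making up most of the count. The exact factor needs measuring, and even the ranking of donors may mainly follow triglycerides. Report it as particles per millilitre of plasma recovered in these fractions. To estimate vesicles, use fasting samples, measure ApoB in the pool, and add density separation or ApoB depletion with a labelled vesicle spike to track recovery. Calibrated fluorescence counting of CD9, CD63 or CD81 would provide a cross-check on the marker-positive subset.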